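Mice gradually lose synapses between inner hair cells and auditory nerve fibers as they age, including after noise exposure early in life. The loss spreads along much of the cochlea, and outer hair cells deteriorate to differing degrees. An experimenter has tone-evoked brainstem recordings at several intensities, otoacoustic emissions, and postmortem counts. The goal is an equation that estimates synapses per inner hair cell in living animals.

The natural first attempt uses wave 1 at 80 dB SPL, where outer hair cell amplification matters less. But consider how the wave arises. It sums synchronous nerve activity, so approximately:

amplitude = local synapses × response per fiber + distant contributions.

Loud tones recruit distant regions, enlarging a term outside the place being counted. Fiber loss may also weaken responses to softer sounds more. These explanations remain unsettled, but for broad loss, 60 dB SPL predicts better than 80 or growth slopes, and about as well as the best envelope following response.

Therefore, measure at 60, adding averages if poor ears give faint waves. Rearranging the relation suggests a regression at each matching frequency:

synapses = b0 + b1 × amplitude.

An emission threshold term is optional. Use repeated ten-fold cross-validation grouped by mouse, and require lower root-mean-square error than an intercept or emissions alone. Expect roughly half a synapse less error than at 80. Evidence covers only one strain, so compare 60, 70, and 80 within your training folds. Recent focal damage falls outside this calibration.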